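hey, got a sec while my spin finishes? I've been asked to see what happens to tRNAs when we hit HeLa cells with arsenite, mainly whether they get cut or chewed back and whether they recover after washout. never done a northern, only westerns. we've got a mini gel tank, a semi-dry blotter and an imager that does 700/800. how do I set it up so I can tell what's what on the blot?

Your equipment will work. Use DNA probes against each end of one tRNA, labelled for 700 and 800.

1. Collect untreated cells, arsenite-treated cells (500 µM, one hour), and washouts at 2, 6 and 24 hours. Extract with TRIzol.
2. Run 5 µg, heated in formamide, on a 10% urea gel with a small RNA ladder.
3. Transfer to positively charged nylon in 0.5× TBE (200 mA, 45 minutes), then UV crosslink.
4. Hybridize overnight around 42 °C, wash in 2× SSC with 0.1% SDS, and image. Reprobe for 5S to check loading.

Intact tRNA appears in both colours around 75 nucleotides, while halves run around 30 to 40 in one colour each. End trimming gives a small shift and may need a longer gel. Trimmed tRNA can run higher (trypanosome tRNA-Thr does), so identify close bands by deacylating and ligating an adapter that shifts only tRNA with a complete 3′ CCA tail. Start with tRNA-Gly-GCC, and expect faint halves with little loss of full-length tRNA.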